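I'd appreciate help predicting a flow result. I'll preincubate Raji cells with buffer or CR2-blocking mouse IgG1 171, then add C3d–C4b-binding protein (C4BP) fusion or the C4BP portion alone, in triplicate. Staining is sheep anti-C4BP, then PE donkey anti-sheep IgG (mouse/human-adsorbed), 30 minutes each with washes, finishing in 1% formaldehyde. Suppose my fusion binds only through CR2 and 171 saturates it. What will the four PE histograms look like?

I start with what puts PE on a cell. Raji cells carry plenty of CR2, the fusion attaches through C3d, the sheep antibody recognises its C4BP portion, and the donkey antibody supplies the fluorescence. If the fusion binds only through CR2, saturating that receptor with blocking antibody should break the chain at its first link. The C4BP portion alone should have nothing to hold on to, since an independent attachment site would also have given the fusion a second route.

I do wonder whether the secondary could recognise the mouse IgG1 coating the blocked cells, which would make a successful block look incomplete. To hide the block, that cross-reaction would have to approach the signal from an amplified sheep antibody stain. With a mouse-adsorbed secondary, I expect a slight shift at most. The tube with 171 and C4BP alone also measures this directly, because it has the same mouse antibody coating without any bound fusion.

Could the fusion displace 171 during incubation? An oligomer has good avidity, but it must wait for receptors to become free, and a saturating, bivalent blocking antibody should vacate few over a short stain. Keeping the cells cold and leaving 171 present during fusion binding would make that smaller still.

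So I expect one positive histogram and three near background. Buffer followed by fusion should give a single peak shifted clearly to the right, since essentially the whole Raji population expresses CR2. With 171 followed by fusion, the peak should fall back to, or very close to, the control position. C4BP alone should give a low peak after either buffer or 171, and those two should overlap each other and the blocked fusion sample.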